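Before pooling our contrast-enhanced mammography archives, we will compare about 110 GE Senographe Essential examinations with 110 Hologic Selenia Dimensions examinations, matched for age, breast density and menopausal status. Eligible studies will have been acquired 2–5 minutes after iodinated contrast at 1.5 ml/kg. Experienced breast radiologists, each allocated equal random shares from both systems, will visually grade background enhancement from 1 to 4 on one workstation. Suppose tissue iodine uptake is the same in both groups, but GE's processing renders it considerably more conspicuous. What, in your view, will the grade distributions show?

Contrast-enhanced mammography combines low- and high-energy exposures through vendor-specific processing, and radiologists grade the enhancement displayed. The same iodine uptake can therefore earn different grades.

Visual grading varies between readers, but to create a false machine difference, generous graders would have to read disproportionately from one system. Equal random allocation prevents that. The remaining disagreement, usually by one grade, is unlikely to conceal a considerable shift with 110 examinations per group.

The GE distribution will sit higher, with fewer minimal grades and more moderate or marked ones, although the distributions will overlap. This reflects image rendering, so stratify or adjust by system when pooling the archives.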